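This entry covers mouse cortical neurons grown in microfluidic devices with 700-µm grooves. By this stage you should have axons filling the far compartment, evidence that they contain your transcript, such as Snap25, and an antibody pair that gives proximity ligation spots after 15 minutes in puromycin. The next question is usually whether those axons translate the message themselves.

1. Apply puromycin exclusively to the axonal side. Somatic exposure can generate distal signal within this pulse, so groove length cannot guarantee local origin. Keep the treated side less full so that flow opposes leakage, and fix immediately.
2. Inspect the cell bodies in that device. Anything beyond trace signal means isolation failed.
3. Pulse only the somatic side of sister devices for the same time, reversing the volumes. Image both sides, because somatic spots verify labelling and axonal spots show crossover.
4. Pretreat another set of axons with anisomycin before axonal puromycin. This defines background. Inhibiting the entire culture cannot identify the source.
5. Give target siRNA to axons alone for about 24 hours before labelling. Fewer spots support specificity.
6. Count spots per tubulin-positive axonal area at matched distances, using independent cultures. Axonal labelling (A) must exceed background (B), and exceeding somatic-side labelling (S) strengthens the case.
7. Report (S − B)/(A − B) for every target, because crossover is poorly characterised and may vary. If it is large, shorten the pulse and repeat. Do not deduct S from A, whose cell bodies were never labelled.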